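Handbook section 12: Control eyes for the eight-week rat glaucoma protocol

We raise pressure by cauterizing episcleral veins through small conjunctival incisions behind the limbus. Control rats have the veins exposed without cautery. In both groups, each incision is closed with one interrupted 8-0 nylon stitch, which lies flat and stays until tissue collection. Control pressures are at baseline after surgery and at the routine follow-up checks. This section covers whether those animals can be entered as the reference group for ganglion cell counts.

Flat nylon can raise rat eye pressure over several weeks when it encircles the globe, apparently because the ring tightens. These stitches close separate incisions and form no ring, so they need no extra slack.

1. Keep tying them flat, because protruding loops irritate the eye.
2. Measure both groups on the usual schedule at the same hour, because pressure varies through the day.
3. Accept healed controls with normal pressures as the reference, because they reproduce the surgical exposure while leaving venous drainage intact.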